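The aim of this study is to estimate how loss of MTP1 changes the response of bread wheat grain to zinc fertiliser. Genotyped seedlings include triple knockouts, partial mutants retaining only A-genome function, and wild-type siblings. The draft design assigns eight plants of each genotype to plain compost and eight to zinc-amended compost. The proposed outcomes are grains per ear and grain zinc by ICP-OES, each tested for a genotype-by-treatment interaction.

The knockout comparison requires a different baseline. Plain compost already delivers enough zinc to sterilise their male and female organs, so both arms would probably be grainless at any replication. Even 20 mg/kg soil is too rich for selfing.

Knockout seedlings and matched wild types will have all compost rinsed from their roots before transfer to half sand, half perlite by volume. They will receive an otherwise complete solution with 0.005 µM ZnSO₄, buffered at pH 5.8 with 2.5 mM MES, on three days each week until harvest.

A pilot will add 0.015, 0.05, 0.15 and 0.5 µM treatments. These doses are exploratory, since the fertility threshold is unknown and support for the baseline is slim. We will plot each plant's seed set, iodine-positive pollen fraction and anther zinc against dose, then compare grain zinc at doses that permit seed.

In compost, the grain interaction will be tested only between partial mutants and wild types, with enrichment expected only under amendment. Any knockouts left there will contribute height, pollen viability, and node and floral zinc.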